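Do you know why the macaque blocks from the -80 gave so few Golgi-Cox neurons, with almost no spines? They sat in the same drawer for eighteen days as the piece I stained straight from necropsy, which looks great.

Most likely it was freezing followed by staining at room temperature. Ice crystals rupture membranes, and thawed, unfixed tissue digests itself quickly when warm, probably before the stain penetrates, so you get fewer filled neurons and lose spines. Your fresh piece largely clears the solution, assuming they shared a batch, but a drawer that suits fresh tissue can be too warm for thawed blocks.

Two other things could contribute: a longer delay between death and freezing, or prior fixation, so check the records. Thicker blocks can also stain poorly, but then the edges should look better than the centre. For a quick check, Nissl-stain a section from an unstained frozen block. Holes and a spongy neuropil point to ice damage.

For the archive, put a barely thawed 2 to 3 mm slab into chilled solution and keep it dark in ice water, or failing that at 4 °C. Cold slows filling, so allow 30 days, refreshing after a day and then weekly. Visible dendrites may be shorter. This helps frozen human tissue but is less certain in macaque, so keep a matched slab in the drawer. If it fails, try another thawed in cold fixative for Golgi-Kopsch, or use those blocks for molecular work or Nissl counts.

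With new animals, put 5 mm blocks straight into Golgi-Cox at necropsy, refresh after a day and keep your eighteen days. If you need to store them, freeze after impregnation and cryoprotection. Don't pool spine counts from frozen and fresh tissue, because the artefact would look like real spine loss.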